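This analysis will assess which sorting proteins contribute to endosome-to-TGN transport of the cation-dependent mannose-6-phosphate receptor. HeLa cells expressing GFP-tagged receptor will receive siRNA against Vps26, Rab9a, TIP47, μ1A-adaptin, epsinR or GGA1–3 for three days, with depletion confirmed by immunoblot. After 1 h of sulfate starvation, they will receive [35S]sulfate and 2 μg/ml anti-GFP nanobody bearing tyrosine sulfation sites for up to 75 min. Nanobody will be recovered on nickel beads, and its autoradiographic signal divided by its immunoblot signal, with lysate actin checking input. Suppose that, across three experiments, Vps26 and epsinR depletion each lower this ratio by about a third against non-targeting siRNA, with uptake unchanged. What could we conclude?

Tyrosine sulfation occurs in the trans-Golgi and TGN, so nanobody picked up by the receptor at the cell surface becomes labelled only after retrograde transport. Dividing radioactivity by recovered nanobody corrects for uptake and recovery, and unchanged uptake argues against reduced surface receptor or endocytosis as the explanation.

One alternative is that depletion impairs sulfation itself. Sulfate activation, PAPS import or sulfotransferase activity would have to fall by about a third in both knockdowns. Neither Vps26 nor epsinR is a known component of that machinery, whereas both have established roles in endosomal sorting, so this is the less likely explanation. Comparing sulfate incorporation into endogenous proteins in the same lysates would provide a simple check.

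Three days of depletion also allows compensation and secondary changes in endosomes. This limits claims about direct cargo recognition, but does not undermine a contribution to transport. Together with residual protein, it also means that the size of the decrease need not equal the share of traffic normally carried by each factor.

The supported conclusion is that Vps26-containing retromer and epsinR each contribute to efficient endosome-to-TGN transport of the cation-dependent receptor, with depletion reducing arrival by about a third over the assay period. The remaining transport is compatible with parallel routes or incomplete depletion. Whether the two act in the same or separate pathways would require combined depletion, and a lack of effect for any other target would not exclude a redundant role.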